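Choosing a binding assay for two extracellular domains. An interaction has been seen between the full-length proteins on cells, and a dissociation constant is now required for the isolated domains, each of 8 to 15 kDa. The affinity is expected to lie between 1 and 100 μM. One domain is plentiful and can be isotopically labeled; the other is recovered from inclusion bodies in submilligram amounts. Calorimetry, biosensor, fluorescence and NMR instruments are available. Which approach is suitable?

Use surface plasmon resonance with the scarce domain immobilized, which takes only micrograms.

1. Purify both domains by gel filtration, since aggregates distort weak binding, and check the refolded one by CD or proton NMR.
2. Capture a few hundred response units, ideally through a terminal biotin, alongside a control protein surface.
3. Inject the plentiful domain in twofold steps from about 0.1 to 500 μM, carefully matched to the running buffer.
4. Fit the reference-subtracted plateaus, because the kinetics will probably be too fast. Misfolded immobilized protein mainly lowers the maximum response, leaving the Kd intact.

If immobilization impairs binding, use fluorescence anisotropy with about 50 nM dye-labeled scarce domain, though the change may be modest. Calorimetry would probably exhaust your supply. A 15N HSQC titration is best saved for mapping the interface or checking a negative result. Add a slight excess of the scarce domain to its labeled partner without detergent, which might impede binding. Watch intensities as well as shifts, since binding to aggregates can erase peaks, and include a nonbinding control domain.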